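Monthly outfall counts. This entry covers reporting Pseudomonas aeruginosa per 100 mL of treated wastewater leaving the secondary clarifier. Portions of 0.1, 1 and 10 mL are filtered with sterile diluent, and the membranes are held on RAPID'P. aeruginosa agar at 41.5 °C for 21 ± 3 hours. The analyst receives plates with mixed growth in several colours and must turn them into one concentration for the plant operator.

1. Select membranes bearing 10–80 colonies, so that individual colonies can be lifted cleanly.
2. Mark everything blue, green or brown, including blends. The manufacturer's blue to blue-green description misses most effluent P. aeruginosa, which tends to have a brown tinge. Colonies showing only blue or green usually belong to other species.
3. Streak every marked colony straight onto fresh RAPID'P. aeruginosa agar, at most eight per plate, and repeat the incubation. Some background bacteria grow on a membrane but cannot grow in direct contact with this medium.
4. Count the streaks that grow with a target colour. Expect about one in four picks to fail. Nearly all genuine P. aeruginosa regrow, so a few plates and one extra day remove many false positives.
5. Multiply the retained count by 100 and divide by the millilitres of sample filtered. Around a tenth of retained colonies may still be other organisms.
6. On first use, identify colonies of all colours from several membranes by MALDI-TOF, keeping non-selective subcultures to cover failures. These expectations rest on few sites.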